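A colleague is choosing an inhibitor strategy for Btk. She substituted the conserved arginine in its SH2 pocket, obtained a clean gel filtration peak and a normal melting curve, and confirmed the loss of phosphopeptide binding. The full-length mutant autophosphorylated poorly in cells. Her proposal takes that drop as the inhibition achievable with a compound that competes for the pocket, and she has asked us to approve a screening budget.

The activity of a pocket mutant reflects everything the substitution does to the protein. Besides preventing binding, replacing the arginine may alter the SH2 surface that activates the kinase, while melting and elution remain normal. A competing compound might leave that surface intact, so it could reproduce all, some or none of her drop.

Before we fund the screen, she should make both SH2 domains with ¹⁵N and acquire ¹H-¹⁵N HSQC spectra without ligand, matching pH, salt, temperature and concentration. For each assigned amide, she should compute Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Peaks that disappear, or move about two standard deviations beyond the nearly stationary majority, should then be located on a model of the active enzyme.

If they stay within the pocket, her rationale is stronger. If they extend to the kinase contact, the mutant is an unsafe guide to inhibitor performance, although shifts alone do not prove a weaker contact. She should then screen other substitutions in the same way, or test whether phosphopeptide stimulates purified wild-type Btk.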